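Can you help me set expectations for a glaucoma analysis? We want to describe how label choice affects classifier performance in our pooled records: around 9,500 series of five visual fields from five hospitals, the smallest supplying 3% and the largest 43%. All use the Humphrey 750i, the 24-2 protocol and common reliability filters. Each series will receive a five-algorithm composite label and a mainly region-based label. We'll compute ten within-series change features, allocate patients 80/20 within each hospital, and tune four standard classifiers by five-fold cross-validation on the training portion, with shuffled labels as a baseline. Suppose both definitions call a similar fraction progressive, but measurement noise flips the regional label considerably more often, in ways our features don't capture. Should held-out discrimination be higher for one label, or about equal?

Discrimination depends on how much of a label can be predicted from the features. Flips unrelated to those features place similar series in opposite classes, which no tuning can repair. As a rough illustration with balanced classes, randomly flipping 5% of labels limits an otherwise perfect classifier to an AUC of 0.95, whereas flipping 15% limits it to 0.85.

If the comparison proved misleading despite a clean shuffled baseline, one unseen cause could be the presence of every hospital in both partitions. Models might recognise sites and exploit their progression rates. To reverse the ranking, however, sites would need to be identifiable from the features and to predict the regional label much better than the composite. Shared instruments, protocols and filters, together with within-series change features, make that unlikely. The split also suits the aim of describing these pooled records.

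Another cause could be that labels and features derive from the same fields, so a label closely mirroring one feature would be easy to reconstruct. This may raise both scores, but the regional label would need a substantial advantage to offset its extra unpredictable flips, and nothing described suggests one. Such overlap is also part of the effect of label choice being studied.

Held-out discrimination should therefore be higher for the composite label, probably across all four classifiers, with shuffled baselines near 0.5. About 1,900 test series should resolve a moderate gap unless progression is very rare. The result will describe predictability in these hospitals, without establishing which definition is clinically more accurate.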